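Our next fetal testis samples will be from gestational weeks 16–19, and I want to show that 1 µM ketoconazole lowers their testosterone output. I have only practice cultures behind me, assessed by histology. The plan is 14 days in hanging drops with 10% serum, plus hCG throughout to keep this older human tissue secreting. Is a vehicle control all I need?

**Best answer:** Second-trimester explants secrete enough testosterone without added hCG for inhibition to show in medium pooled over 14 days. Your controls should therefore manage without it, whereas including it may counteract the partial enzyme block and erase the difference you want.

Make the base medium without hCG or LH. From every fetus, set up vehicle, 1 µM ketoconazole and a separate 1 IU/mL hCG arm to show that the tissue responds, all with 0.1% DMSO. Collect and replace each whole drop every 48 hours, keeping one pool per fragment. Assay testosterone and androstenedione by LC-MS/MS, calculate percentage suppression as 100 × (1 − treated/that fetus's vehicle mean), and pair the test by fetus.

At your ages, plan for testosterone to drop by only a third or somewhat more. Labs have had mixed results and masking is poorly documented, so verify the drop before interpreting anything else. Should you still want hCG throughout, try vehicle and drug both with and without it, and retain it only if inhibition survives.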